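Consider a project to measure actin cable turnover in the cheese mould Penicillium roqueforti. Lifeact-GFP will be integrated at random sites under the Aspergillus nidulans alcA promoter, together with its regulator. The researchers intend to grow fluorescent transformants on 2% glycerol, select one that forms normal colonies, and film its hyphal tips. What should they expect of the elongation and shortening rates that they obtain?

The natural first choice is a bright, healthy transformant on glycerol, on the assumption that an uninduced promoter makes a harmless amount of probe. In A. nidulans that assumption is unsafe. Glycerol suits single-copy alcA-driven GFP-tropomyosin at its native locus, yet with ectopic Lifeact it can produce abnormally long cables that are about six times too slow. Excess Lifeact stabilizes them, by a mechanism that remains unsettled, and colony size can stay normal. In P. roqueforti, falsely low rates are therefore a risk to check, and their size cannot be predicted.

The essential precaution is to measure at more than one probe dose.

1. Screen for fluorescence on glycerol, keeping faint transformants as well as bright ones.
2. Find conditions that lower expression. In the A. nidulans strain SNT95, overnight growth at 28°C in minimal medium with 2% threonine plus 0.01% glucose largely restores dynamics. It removes over nine-tenths of the tip fluorescence but leaves cables visible. This recipe may not transfer, so compare glycerol with threonine at several accurately measured glucose levels around 0.01%, at the mould's usual growth temperature.
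3. Verify at fixed imaging settings that brightness really falls. If it does not, obtain lower doses from fainter transformants or a weaker promoter. Note any swelling or extra branching.
4. Record movies, starting with a frame every 100–200 ms for 30–60 s. Measure lengths and rates only where cables are in focus.
5. Where possible, compare with a separate strain expressing GFP-tropomyosin at about its native level. Adding that marker to the Lifeact strain is no independent check, since both labels would report any stabilized cables.

Cables that become shorter and faster as they dim point to interference at the higher dose. If they remain slow or fade from view first, turn to a verified single-copy transformant or to GFP-tropomyosin. Otherwise, adopt the lowest trackable expression and confirm important rates at a second dose.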